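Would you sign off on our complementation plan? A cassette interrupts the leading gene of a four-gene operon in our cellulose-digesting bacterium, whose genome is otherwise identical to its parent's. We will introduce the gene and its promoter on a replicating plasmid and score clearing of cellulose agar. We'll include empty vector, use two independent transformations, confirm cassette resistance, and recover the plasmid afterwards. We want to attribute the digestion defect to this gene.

A second mutation elsewhere would be most people's worry, but the otherwise identical genome disposes of it.

What holds me back is that your added DNA can interact with the very site under test. Once a replacement can join the original, it may restore connected functions as well. Controls help only if they can distinguish that outcome from the intended one.

Yours cannot. If the cassette silences the three following genes, a single crossover beyond it could put a promoter and intact leading gene ahead of them. Resistance would remain, and free plasmid could coexist with the integrated copy. The empty vector lacks the sequence needed to do this. You could pass every check and still credit the leading gene with clearing caused by its neighbours.

A replicating plasmid with only the disrupted gene can restore downstream expression in every clone from separate transformations. Recombination is the probable cause, though it is unconfirmed, so add two measurements before you run this.

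Use immunoblots or RT-qPCR to follow downstream genes in wild type, mutant, empty-vector and complemented cells from the assayed cultures. Then examine the complemented locus, using vector-to-chromosome PCR for integration and chromosomal primers outside the cloned region for repair. Clearing with downstream genes silent shows that your gene suffices. If they come back on, supply only those genes to the mutant, verify their expression, and see whether clearing returns without the leading gene.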